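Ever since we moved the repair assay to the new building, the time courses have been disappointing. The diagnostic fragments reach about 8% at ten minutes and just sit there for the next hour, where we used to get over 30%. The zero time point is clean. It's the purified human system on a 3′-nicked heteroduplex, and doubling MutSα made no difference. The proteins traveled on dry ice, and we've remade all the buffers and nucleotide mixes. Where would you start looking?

I'd start with the nucleotide mixes, because an early plateau suggests something is running out. Split a stalled reaction at fifteen minutes, make these additions separately, and sample thirty minutes later.

1. Add fresh Mg-ATP to one tube and dNTPs to another. If either restarts repair, remake that stock, checking concentration, pH and any ATP regenerating system.
2. Add MutLα, EXO1, Pol δ or RFC with PCNA. Rescue points to a damaged protein. Dry ice can acidify samples, so vent tubes at −80 °C for a few days before thawing.
3. Add fresh substrate. Another burst suggests much of the DNA is unrepairable, so check nicking.

If you score an extra T with PstI, also try omitting only Pol δ. PstI can break unrepaired DNA that MutLα has nicked nearby, so an unchanged 8% would suggest synthesis has failed altogether.

If nothing helps, compare old or borrowed buffer, checking salt, magnesium, DTT and BSA, and verify the block temperature. Digest a homoduplex too, since incomplete cutting can mimic a plateau.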